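A biochemist would naturally assume that an ABC transporter, a pump that closes around ATP and reopens after splitting it, will stay shut if mutated to prevent splitting. Yet the mutant may reopen just as quickly, by simply reversing closure. Timing the opening alone would suggest that splitting ATP is irrelevant. In general, an event can survive the loss of its usual mechanism when another takes over.

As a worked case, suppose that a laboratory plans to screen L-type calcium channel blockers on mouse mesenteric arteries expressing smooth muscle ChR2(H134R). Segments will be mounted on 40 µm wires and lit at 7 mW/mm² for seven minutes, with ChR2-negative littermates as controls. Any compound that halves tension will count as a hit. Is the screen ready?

Contraction corresponds to reopening, and L-type current to ATP splitting. The mechanism that takes over is probably calcium flow through ChR2 itself. In aorta, intense light produces almost full force during complete L-type block, and also alkalinizes the cells. This screen therefore risks rejecting even a perfect blocker. The littermates would give no warning, since both artifacts require the opsin.

The intensity must first be chosen from paired curves. Aortic values won't serve, because mesenteric arteries can need about three times as much light. Measure plateau tension from 0.01 to 7 mW/mm², with and without 1 µM nifedipine, having confirmed that it nearly eliminates the KCl response. Calculate 1 − T(blocked)/T(control), where T is tension, and take the highest intensity giving 0.95 as the ceiling. Screen fresh segments below it, and verify stable intracellular pH before using anything above 0.1 mW/mm².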